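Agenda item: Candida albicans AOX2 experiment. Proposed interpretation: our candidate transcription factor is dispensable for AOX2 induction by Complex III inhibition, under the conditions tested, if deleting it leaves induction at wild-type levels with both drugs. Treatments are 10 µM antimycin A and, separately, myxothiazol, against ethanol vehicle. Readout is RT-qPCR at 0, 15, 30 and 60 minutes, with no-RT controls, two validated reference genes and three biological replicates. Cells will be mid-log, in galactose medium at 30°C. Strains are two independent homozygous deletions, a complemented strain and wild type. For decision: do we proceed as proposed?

At 10 µM, antimycin A supplies 10 nmol per millilitre. A mid-log culture of about ten million cells per millilitre, allowing a generous hundred thousand Complex III sites per cell, contains roughly 2 pmol of target. This tight-binding inhibitor is thus in several-thousandfold excess, and depletion is not a concern. The myxothiazol dose is unstated, but an ineffective dose would show up as absent wild-type induction and could not pass for a true negative. Because the drugs bind different sites, agreement between them also argues against a peculiarity of either compound.

Respiration is blocked within minutes, and fungal transcripts typically respond over minutes to tens of minutes. Samples at 15, 30 and 60 minutes should therefore capture both the rise and any substantial delay hidden by a shared plateau. An hour is less than about one doubling, so growth differences have little time to accumulate. Galactose keeps the cells respiring without strong glucose repression, while the brief exposure limits secondary effects of energy shortage.

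Ethanol at a typical 0.1% is about 17 mM, far more than the drug and potentially enough to influence AOX2. It is equally present in the vehicle cultures, however, so its contribution is measured. Genomic DNA could inflate a low baseline, and falling ATP could shift a reference transcript, but the no-RT controls and two validated references address these points.

Induction of tenfold or more corresponds to over three PCR cycles, against ordinary replicate scatter of perhaps half a cycle. Three biological replicates in each of two independent deletions should expose a major loss, although a 20% contribution could escape detection. A chance compensating mutation is unlikely in both isolates, and complementation would help attribute any defect. Another factor might cover for the deleted one, but that is compatible with dispensability, which claims only that induction can occur without the candidate under these conditions.

The expected response is large beside the noise, and the interpretation goes no further than the measurements. The experiment should proceed as proposed.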